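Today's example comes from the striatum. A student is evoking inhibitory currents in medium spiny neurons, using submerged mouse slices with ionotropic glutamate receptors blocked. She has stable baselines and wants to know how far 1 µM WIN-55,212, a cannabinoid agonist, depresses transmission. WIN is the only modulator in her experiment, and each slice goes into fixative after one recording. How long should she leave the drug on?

She should apply it until the response levels off, usually ten minutes or more, and compare that plateau with baseline. You will remember that WIN is lipophilic and washes out poorly after such an exposure. That matters when you must classify an input and then test another drug on it. There, a two-minute pulse under fast, warm perfusion can allow recovery. But her slice goes straight into fixative, so no later measurement depends on washout. Cutting the application short would probably just underestimate the depression she set out to measure.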